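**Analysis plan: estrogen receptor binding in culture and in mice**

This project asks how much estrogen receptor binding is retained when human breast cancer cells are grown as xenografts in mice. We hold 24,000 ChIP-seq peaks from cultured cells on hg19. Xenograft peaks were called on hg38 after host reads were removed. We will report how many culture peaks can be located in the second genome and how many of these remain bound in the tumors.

**Rationale.** Mapping failures need a second opinion when intervals cross between species as distant as human and mouse. Alignment pipelines then miss different diverged regions, so both pairwise chains and an independent multispecies alignment must fail before a peak is called non-alignable. Although our tumors grew in mice, both peak sets lie on human assemblies. Their sequences are nearly identical, and standard liftOver is sufficient.

**Conversion.** We will lift the culture peaks with the hg19-to-hg38 chain file at the default minMatch of 0.95. Failures will be listed as unconverted between assemblies and excluded from the overlap analysis. We expect a small loss, and a large one will prompt a check of the input build and chromosome naming.

**Comparison.** A converted peak will count as retained if it overlaps a xenograft peak. We will report the number converted out of 24,000 and the number retained out of those converted. Unconverted peaks will not be interpreted as biological gains or losses.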